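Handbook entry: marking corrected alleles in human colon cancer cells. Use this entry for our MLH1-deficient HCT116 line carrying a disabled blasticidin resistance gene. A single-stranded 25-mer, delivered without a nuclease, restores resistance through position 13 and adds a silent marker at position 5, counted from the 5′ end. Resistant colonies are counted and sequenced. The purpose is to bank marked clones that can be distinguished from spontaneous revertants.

A hasty reading would dismiss unmarked colonies as revertants. Many may be true edits whose marker was lost when an endonuclease apparently clipped the annealed oligo's 5′ arm.

1. Make position 13 a locked nucleic acid and the marker ordinary DNA, so that the design matches the one known to work.
2. Make linkages 5–6, 6–7 and 7–8 phosphorothioate, leaving all others phosphodiester. This placement matters most, because cuts between the changes discard the marker. Terminal protection does not prevent them, and a block further inward leaves exposed bonds.
3. Pilot protected and plain oligos beside a no-oligo control. Retention may rise from a small minority to most colonies, but the evidence comes from one mouse reporter and needs checking here.
4. Plate generously, because the marker mismatch lowers yield.
5. Multiply resistant colonies per cell by the marked fraction p to compare designs, since only marked clones are useful.
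6. Sequence enough colonies for a 95% binomial chance of meeting your target. For five clones, ten suffice when p is at least 0.7.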